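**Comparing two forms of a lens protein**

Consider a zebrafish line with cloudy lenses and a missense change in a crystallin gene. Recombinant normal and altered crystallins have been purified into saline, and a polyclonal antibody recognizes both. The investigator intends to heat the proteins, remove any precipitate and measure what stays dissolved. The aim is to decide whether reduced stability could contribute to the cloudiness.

The most consequential choice is the medium. Lens cells hold hundreds of grams of protein per litre, and such crowding promotes association and alters folding pathways. Two proteins that behave identically in saline can therefore separate in a crowded solution. Always compare them in both.

1. Prepare each crystallin at 250 μg/ml, with and without 30% (w/v) Ficoll 70, a neutral polysaccharide. Dispense it with a positive-displacement pipette.
2. Find each transition in a pilot run, then heat triplicates together for two hours in 2°C steps across it. Hold matching tubes at 4°C.
3. Chill, centrifuge (10,000 × g, 20 minutes) and measure soluble antigen by ELISA against medium-matched standards.
4. Fit T50, the temperature leaving half the corresponding cold control's signal.
5. Subtract the normal T50 from the altered T50 in each medium, then subtract the saline gap from the Ficoll gap.

A confidence interval wholly below zero indicates a defect that saline understates or conceals. The supporting evidence is narrow and gives no typical effect size. The assay also measures irreversible change in folded protein, leaving folding inside cells untested.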